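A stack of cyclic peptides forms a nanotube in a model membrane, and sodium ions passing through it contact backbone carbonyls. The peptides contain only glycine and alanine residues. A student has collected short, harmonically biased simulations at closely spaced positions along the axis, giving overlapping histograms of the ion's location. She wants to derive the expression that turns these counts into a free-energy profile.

Glycine and alanine have no χ1 rotamers. Separate rotamer-restrained maps are needed when a slowly flipping side chain influences ion-coordinating backbone, so ordinary WHAM applies here.

Window i, with bias Uᵢ, samples Pᵢ(z) = P(z) exp{[fᵢ − Uᵢ(z)]/kT}, where fᵢ normalizes the distribution. Its Nᵢ samples give expected bin counts nᵢ(z) = NᵢPᵢ(z). Summing over windows and rearranging yields

P(z) = Σᵢ nᵢ(z) / Σᵢ Nᵢ exp{[fᵢ − Uᵢ(z)]/kT}.

Iterate this with exp(−fᵢ/kT) = Σ P(z) exp[−Uᵢ(z)/kT], summed over bins. Then take W(z) = −kT ln P(z), and compare successive time blocks for convergence.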